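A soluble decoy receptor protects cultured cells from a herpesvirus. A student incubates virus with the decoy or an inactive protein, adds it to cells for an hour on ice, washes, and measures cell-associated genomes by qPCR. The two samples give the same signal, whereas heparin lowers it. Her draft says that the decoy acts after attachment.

**Does her conclusion follow?**

No. Cold binding and the heparin control may report only tethering. A decoy can spare that yet halve the virus retained at 37°C.

**What should she add?**

She should bind virus directly at 37°C and compare total particles per cell, internal ones included. Separately, she should score penetration as the fraction of labeled capsids lacking envelope label, which qPCR cannot do.

**What can she write meanwhile?**

"Binding on ice was not reduced; stable attachment at 37°C was not tested." How often the two disagree is unknown.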